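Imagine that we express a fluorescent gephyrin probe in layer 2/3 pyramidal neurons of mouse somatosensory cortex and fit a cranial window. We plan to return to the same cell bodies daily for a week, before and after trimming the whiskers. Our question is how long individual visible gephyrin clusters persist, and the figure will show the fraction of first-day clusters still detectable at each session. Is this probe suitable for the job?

You may be uneasy about gephyrin on these cell bodies, so let us recall when it causes trouble. Roughly a fifth to a third of their inhibitory synapses, including those from parvalbumin cells, show no detectable gephyrin. If you demand it before counting a synapse, your total comes out low. Laboratories don't all get the same result, so anyone who wants that total should check their own tissue, identifying synapses by presynaptic markers plus receptors, or by ultrastructure, and scoring gephyrin afterwards.

Now look at what our figure will show. We start with clusters that we can see, and we ask how long we go on seeing them. A synapse with no visible cluster was never part of that population. Our answer does not depend on finding every synapse, and the probe labels exactly the thing we are asking about.

So we proceed in the ordinary way. Hold the imaging settings and detection criteria steady, register the stacks across days, and follow each cluster. Then plot the surviving fraction and report it as gephyrin cluster persistence.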